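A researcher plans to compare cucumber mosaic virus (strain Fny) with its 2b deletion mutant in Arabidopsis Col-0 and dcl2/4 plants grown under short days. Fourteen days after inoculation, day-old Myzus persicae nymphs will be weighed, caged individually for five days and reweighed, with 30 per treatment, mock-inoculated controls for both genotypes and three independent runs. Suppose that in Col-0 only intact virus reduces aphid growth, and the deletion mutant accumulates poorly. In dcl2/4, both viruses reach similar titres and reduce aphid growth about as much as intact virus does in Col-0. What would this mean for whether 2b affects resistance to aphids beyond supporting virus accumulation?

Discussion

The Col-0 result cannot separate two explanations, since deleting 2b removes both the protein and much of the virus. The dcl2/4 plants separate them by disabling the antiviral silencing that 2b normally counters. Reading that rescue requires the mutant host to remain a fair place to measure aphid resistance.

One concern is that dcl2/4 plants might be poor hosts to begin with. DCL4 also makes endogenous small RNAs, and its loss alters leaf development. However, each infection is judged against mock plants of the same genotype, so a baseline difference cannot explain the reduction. The harder concern is whether infection produces the same kind of resistance in both backgrounds. The only aphid measurement is weight gain, which depends both on how much sap a nymph takes and on what that sap does to it. Feeding deterrence and toxicity could give identical numbers. Since disabling silencing alters the system on which 2b acts, the two viruses could slow aphids by different routes in dcl2/4 despite equal titres. Similar growth therefore neither validates that background nor shows that 2b does nothing there.

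I would conclude only that a virus lacking 2b can reduce growth in dcl2/4, and leave an additional role undecided. Next I would measure phloem feeding with electrical penetration graphs and follow growth after moving aphids, including mock controls, to healthy plants. Less feeding followed by recovery would indicate deterrence, and undiminished feeding without recovery would indicate toxicity. Intact virus in Col-0 supplies the reference mechanism against which both dcl2/4 infections must be judged.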